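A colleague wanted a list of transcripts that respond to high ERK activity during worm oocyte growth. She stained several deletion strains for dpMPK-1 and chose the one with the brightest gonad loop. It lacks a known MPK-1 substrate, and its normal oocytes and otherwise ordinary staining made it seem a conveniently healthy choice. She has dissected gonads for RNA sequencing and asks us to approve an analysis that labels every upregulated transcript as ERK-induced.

Hold those labels until the deletion has been crossed into weak mpk-1 and activated let-60 backgrounds. If the strain actually has reduced output, much of her list could be read backward.

A bright loop with normal oocytes is also what rskn-1 loss produces, and that mutation suppresses activated Ras while enhancing weak mpk-1. Small Ras oocytes are attributed to premature activation in early pachytene, where her strain looks ordinary. Removing a substrate could eliminate both an effector and its negative feedback, although that mechanism remains unproven.

She should measure oocytes in wild type, single mutants and doubles at 20 and 25 °C. Worsening the let-60 defect while easing the mpk-1 defect would support her choice. The reverse would indicate reduced output for oocyte growth. Phospho-HTP-1 staining provides a second check.

For sequencing, I would add both pathway mutants as references, since oocyte size need not predict every transcript. A lip-1 mutant would be a poor reference, because labs disagree about whether its germline signaling rises or falls.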